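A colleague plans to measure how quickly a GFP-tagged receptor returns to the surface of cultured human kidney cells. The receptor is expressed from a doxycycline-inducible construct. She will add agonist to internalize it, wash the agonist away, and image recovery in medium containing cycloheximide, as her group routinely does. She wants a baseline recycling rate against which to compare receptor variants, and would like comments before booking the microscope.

The plan assumes that recycling continues in cycloheximide, and that assumption fails for at least one cargo. In starved and refed *vps37Δ* yeast, plasmid-expressed Fur4-GFP returns to the surface, but with 0.1 mg/ml of the drug no return is detectable. The effect is unexplained and has not been established for human receptors. If it did occur here, her baseline would describe drug-impaired cells. A pilot should come first.

1. Choose a cell line and receptor form known to recycle. Induce expression, withdraw doxycycline, and allow time for the message to decay.

2. Treat a non-recycling control line identically. Any surface signal it gains shows how much leftover synthesis could be mistaken for return.

3. Internalize the receptor with agonist, then wash.

4. Divide the recycling cells into matched sets of wells. Give one set her intended cycloheximide dose and the other solvent, and image both for an hour.

5. Compare recovery. Equal recovery means that the drug is suitable for her chase, though useless as a recycling block. Return only in the solvent wells means that it must be left out. No return in either set tells her nothing about the drug, and she should change the line or conditions and repeat.

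Is switching off the promoter sure to work as a substitute? No. It reveals Fur4 recycling in that yeast mutant, where glucose represses the promoter quickly. Her transcript may linger after doxycycline is removed, and receptor may be degraded while she waits. The non-recycling control and the brightness of the remaining signal will show whether she has a usable window.

She should book the first session for the pilot, and keep cycloheximide in the main experiment only if both sets of wells recover equally.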